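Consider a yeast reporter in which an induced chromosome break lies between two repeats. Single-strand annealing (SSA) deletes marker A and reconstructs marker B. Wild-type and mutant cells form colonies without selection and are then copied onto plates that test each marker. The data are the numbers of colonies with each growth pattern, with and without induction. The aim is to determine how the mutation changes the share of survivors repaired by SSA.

Let N be all colonies, S those scored A− B+, and U those scored A− B−. A colony enters U by either of two routes: B was never reconstructed, or B was reconstructed but did not support visible growth. Call the fraction taking the second route f. It follows that

SSA share = (S + fU)/N.

Reading U as end joining silently sets f to zero and understates SSA by fU/N. Since f can approach one, an apparent pathway switch can be entirely false. Further replicates refine U without revealing f.

Thus f must come from DNA. Recover at least 10–20 double negatives per strain from the unselected plates and sequence their junctions with parental and B+ controls. Count intact B lacking the intervening segment as SSA, require an observed junction for end joining, and leave failed reactions unresolved. Attach a binomial interval and correct for uninduced background. This behavior is sparsely documented, and your f may be zero.

Endpoint counts also omit timing. Test for delay with a product qPCR time course, interpreted alongside cutting.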